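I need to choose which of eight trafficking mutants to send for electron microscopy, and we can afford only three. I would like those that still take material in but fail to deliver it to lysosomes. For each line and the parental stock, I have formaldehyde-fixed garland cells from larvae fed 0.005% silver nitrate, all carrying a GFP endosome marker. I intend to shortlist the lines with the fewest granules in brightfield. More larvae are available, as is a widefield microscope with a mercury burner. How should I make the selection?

Your shortlist depends on an empty-looking cell really lacking inclusions. Silver inclusions can be so faintly yellow that a healthy line appears defective, and any field you linger on under UV will look better loaded. Brown them deliberately and equally before ranking anything.

1. Warm up the burner and calibrate on a spare parental slide. Take a picture before UV, then after 5, 10, 20 and 40 seconds in total through the DAPI cube. Choose the earliest time after which nothing darkens further. About 10 seconds has worked with a 100 W lamp, though it has not been optimised.
2. Set the brightfield camera on those developed cells and lock the settings.
3. On the experimental slides, find each cluster using transmitted light only.
4. Record GFP first, with equal exposures throughout, because UV can bleach it.
5. Give the cluster the chosen UV dose through the imaging objective. Do this for every cluster of every line, especially those that seem to hold nothing. Keep the objective, attenuation and fluorescence field diaphragm constant, and do not let illuminated areas overlap. The browning is permanent.
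6. Shut off the UV, photograph several brightfield planes and combine them by focus stacking.
7. Put parental larvae raised without silver through the same steps. They should have no brown granules, while silver-fed parental cells should have obvious ones.
8. Score coded images from several larvae per line as having many, few or no granules. Avoid fine rankings by darkness, which has not been shown to track silver content proportionally.
9. Give fresh, living cells from the low-scoring lines a short fluorescent dextran pulse alongside parental cells. Poor dextran entry suggests an uptake defect, whereas normal entry points to a later block.

Send the three lines that most consistently take up dextran yet still lack granules after development.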